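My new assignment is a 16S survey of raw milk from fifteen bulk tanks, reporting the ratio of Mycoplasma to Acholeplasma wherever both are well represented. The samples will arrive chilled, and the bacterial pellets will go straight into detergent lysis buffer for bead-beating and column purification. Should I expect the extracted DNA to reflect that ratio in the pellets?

Two kinds of cell must give up their contents to one treatment, and if either is better sealed it will seem scarcer. Tadpole tails show the danger: once a cut heals, staining reagents struggle to enter the notochord, and its RNA appears to dwindle. In milk, Staphylococcus and Streptococcus can likewise lose share unless enzymes precede the beads, probably because of their tough walls. That varies between labs and needs checking in whole-community work.

For this to affect my answer, though, one of my targets would need a wall. Neither Mycoplasma nor Acholeplasma has one. Detergent dissolves their membranes, and lysozyme and mutanolysin would have no peptidoglycan to digest. Missing other genera would raise both shares by the same factor.

I expect lysis to preserve the ratio. I'll beat and purify as planned, then divide Mycoplasma reads by Acholeplasma reads for each tank.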